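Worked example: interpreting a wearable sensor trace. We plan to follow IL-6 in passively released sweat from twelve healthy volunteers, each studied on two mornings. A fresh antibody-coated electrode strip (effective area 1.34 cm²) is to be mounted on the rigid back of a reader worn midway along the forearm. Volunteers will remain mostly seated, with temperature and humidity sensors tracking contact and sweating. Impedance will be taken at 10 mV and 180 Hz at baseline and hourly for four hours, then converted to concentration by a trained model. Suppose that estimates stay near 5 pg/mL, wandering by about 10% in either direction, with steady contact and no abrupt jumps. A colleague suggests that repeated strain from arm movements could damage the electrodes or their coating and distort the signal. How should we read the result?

Start with what movement would have to do. Strain damages a thin electrode when it is bent, stretched or rubbed enough to crack the conductor, lift it from its support or wear away the coating. Any of these could change the impedance, and the model would report that as a change in IL-6.

Next, ask how much strain this strip receives. It is mounted on a rigid reader, so it can hardly bend or stretch when the skin moves. The middle of the forearm is away from the flexing at the wrist and elbow, and the volunteers are mostly seated. Steady contact suggests little sliding against the skin. Each strip is also fresh and worn for only four hours, so wear cannot carry over between mornings. Fatigue would be a more serious question for a flexible patch worn across a joint for days.

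Then compare the trace with what damage would produce. Cracks or intermittent connections tend to give steps and spikes, while progressive loss of coating tends to give drift in one direction. These estimates move both ways by about 0.5 pg/mL, with no jumps. For damage to conceal a real change, it would have to cancel that change closely, or leave the sensors unresponsive without shifting their baseline, across 24 separate sessions. Neither is plausible under such gentle conditions, so the colleague's suggestion does not alter the interpretation.

Finally, a 10% wander is a reasonable amount for ordinary measurement noise and small variations in sweating, and healthy people at rest have no particular reason to show a cytokine surge. We should read the result as a stable sweat IL-6 level, estimated at about 5 pg/mL, with no meaningful rise or fall over the four hours.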